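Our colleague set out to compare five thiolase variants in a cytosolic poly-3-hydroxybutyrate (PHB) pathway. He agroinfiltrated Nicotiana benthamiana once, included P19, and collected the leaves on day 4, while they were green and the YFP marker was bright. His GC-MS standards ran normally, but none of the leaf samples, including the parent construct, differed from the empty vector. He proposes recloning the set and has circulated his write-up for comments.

PHB accumulates in the leaf cytosol far more slowly than reporter protein appears, and a functional pathway can yield no detectable polymer at days 3–5. His blanks therefore do not justify recloning. The change that matters most is to add a second infiltration on day 5 and postpone harvest until day 13, even though PHB can harm plants.

For the repeat, he should use mature leaves on plants aged four to five weeks, with roughly ten biological replicates per variant and pathway-free controls. On day 0, he should match the pathway and P19 strains at an OD600 of 0.5 or 1.0, combine equal volumes, infiltrate and mark each area. Five days later, every area, including the controls, should receive its mixture again from new cultures. On day 13, he should document leaf damage and freeze weighed portions of around 100 mg.

The ground samples need three one-hour washes at 55°C, the first in methanol and the next two in ethanol. They then spend four hours at 100°C in 0.5 mL chloroform, 1.7 mL ethanol and 0.2 mL hydrochloric acid, with methyl 3-hydroxyvalerate as the internal standard. After adding 4 mL of 0.9 M sodium chloride, he should silylate some of the bottom layer for GC-MS. The ratio of m/z 189 (PHB derivative) to m/z 203 (internal standard) gives the amount when calibrated with pure PHB.

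No ranking is meaningful until the parent construct surpasses the controls and the limit of quantification. He should not discard variants that lack an immunoblot band on day 13, since free enzymes may be undetectable by then. He should also allow that yield differences may come from protein stability.

Day 13 is not known to be the earliest usable date, and the second infiltration has not been shown to be essential by itself. He should drop neither without first confirming measurable polymer in a pilot.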